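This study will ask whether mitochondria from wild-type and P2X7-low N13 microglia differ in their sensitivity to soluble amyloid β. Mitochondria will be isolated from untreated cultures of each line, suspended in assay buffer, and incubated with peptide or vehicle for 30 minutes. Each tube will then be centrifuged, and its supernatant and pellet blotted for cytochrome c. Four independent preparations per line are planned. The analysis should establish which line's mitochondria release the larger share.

Release will be calculated from supernatant and pellet in the standard way. Comparing these lines needs more care when intact cells are treated for 24 hours, because their cytosolic cytochrome c does not track what their mitochondria lose and can reverse the ranking. Here the peptide is added to isolated mitochondria. All the released protein stays in the tube, and both parts of the tube are measured.

1. Each preparation will be kept on ice and adjusted to the same mitochondrial protein concentration, so that both lines receive the same amount of peptide per unit of material.

2. Peptide and vehicle tubes will be set up together from each preparation. The vehicle tube measures the release caused by isolation and handling.

3. After incubation, tubes will be spun at 10,000 × g for 10 minutes at 4°C. The whole supernatant will be removed without disturbing the pellet.

4. The pellet will be lysed in a volume equal to that of the supernatant. Equal volumes will be loaded on one gel, so that each lane represents the same proportion of its tube.

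5. Cytochrome c will be quantified within the linear range of detection. Blots will also be probed for COX IV, and any sample with mitochondrial carryover in its supernatant will be repeated.

6. Percentage release will be calculated as 100 × supernatant/(supernatant + pellet). The matching vehicle percentage will be subtracted to give the release attributable to the peptide.

7. The independent preparation will be the unit of replication. Duplicate tubes will be averaged, and the difference between lines will be reported with a confidence interval alongside the individual values.

The conclusions will apply to isolated mitochondria under these buffer conditions. No further fraction is needed, and the lines will be compared on vehicle-corrected percentage release into the supernatant.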